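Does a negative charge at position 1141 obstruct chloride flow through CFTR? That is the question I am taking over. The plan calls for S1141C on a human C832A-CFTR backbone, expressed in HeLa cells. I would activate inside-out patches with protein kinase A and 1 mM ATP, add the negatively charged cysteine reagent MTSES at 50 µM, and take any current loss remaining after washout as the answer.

I need to know what would happen without S1141C. In this type of patch, the C832A backbone alone loses much of its current to 50 µM MTSES and does not regain it. I could get a convincing block that has nothing to do with position 1141.

Since the outcome isn't consistent between labs, I'll start with a few backbone-only patches. I'll activate them exactly as planned, give MTSES or vehicle, wash with ATP present, and calculate the fraction of leak-subtracted current left.

If MTSES matches vehicle, I can keep it. If it has a modest effect, I'll judge the mutant against that. Strong inhibition would force a change. The reagent MTSET is often a workable alternative, allowing for its own two- to threefold stimulation of this backbone, but it is positive and my question requires a negative charge.

In that event I'll try cysteine-free CFTR, testing it with MTSES first because I can't assume it is unaffected. I'll assign a block to 1141 only when it clearly exceeds the loss in the matching, identically treated backbone.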